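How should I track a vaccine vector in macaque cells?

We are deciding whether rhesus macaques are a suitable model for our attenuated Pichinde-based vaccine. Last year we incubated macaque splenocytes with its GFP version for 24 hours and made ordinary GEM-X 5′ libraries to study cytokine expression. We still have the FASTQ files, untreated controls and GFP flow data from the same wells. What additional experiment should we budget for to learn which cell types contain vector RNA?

Budget for a reanalysis first. It is natural to rule out ordinary libraries because Pichinde RNA is not polyadenylated, but the supplied oligo-dT primer picks it up readily in human blood cells. How it does so is unsettled, and the evidence does not extend to macaque spleen, so use your existing files as a pilot.

1. Add the vector's NP, GP, L, Z and GFP coding sequences to the rhesus FASTA, annotate each as a gene in the GTF, and rebuild the reference.
2. Realign both treated and untreated samples. Check the depth, aiming for at least 30,000 reads per cell.
3. Identify cell types from host genes, and mark a cell as positive when any of the five added genes is detected.
4. Confirm that untreated cells are negative. Those controls contain no free viral RNA, so assess ambient contamination in empty droplets and lymphocytes from the treated wells. Require more counts per cell if you find appreciable background.
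5. For each animal and cell type, divide positive cells by all cells. Report depth-normalized NP among the positives separately, because the most frequently positive population need not carry the most RNA per cell.
6. Compare the pattern with your GFP flow data. Look for broad agreement, since RNA and protein are different readouts.

For orientation, about one human monocyte in three is positive after a day in culture at a multiplicity of one. Dendritic cells also carry signal, while T and NK cells rarely do. Your species and tissue may differ.

If flow shows clear infection and the realigned data still show little vector RNA, custom primers deserve a place in the budget. Otherwise, you may already have your map. Describe it as detected vector RNA, because some infections may be missed and some positive cells may not be productively infected.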